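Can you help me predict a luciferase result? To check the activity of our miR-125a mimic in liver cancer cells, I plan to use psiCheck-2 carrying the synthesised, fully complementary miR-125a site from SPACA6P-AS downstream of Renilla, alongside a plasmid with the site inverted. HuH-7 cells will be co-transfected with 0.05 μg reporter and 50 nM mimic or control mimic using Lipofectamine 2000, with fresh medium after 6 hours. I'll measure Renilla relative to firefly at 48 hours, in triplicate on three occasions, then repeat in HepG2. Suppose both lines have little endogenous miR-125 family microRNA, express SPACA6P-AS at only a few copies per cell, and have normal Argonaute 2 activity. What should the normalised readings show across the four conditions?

Expect Renilla/firefly to fall strongly only when the miR-125a mimic meets the correctly oriented site. With each reporter normalised to its own control mimic, the correct site should read 1 with control and roughly 0.1 to 0.4 with miR-125a. The inverted site should read 1 with control and stay near 1 with miR-125a. HepG2 should show the same pattern as HuH-7, though the depth of repression may differ.

A fully complementary site lets mimic-loaded Argonaute 2 cleave the Renilla transcript, while firefly is transcribed separately and corrects for transfection. The inverted site cannot pair with the guide. With little endogenous miR-125, both reporters should start largely unrepressed, and a few copies of SPACA6P-AS cannot soak up a meaningful share of a 50 nM mimic.

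The site could be more accessible in this reporter than in full-length SPACA6P-AS, but that would matter only for a claim about regulation of the natural RNA. You are using it as a sensor, so this pattern would confirm that your mimic is delivered and active.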